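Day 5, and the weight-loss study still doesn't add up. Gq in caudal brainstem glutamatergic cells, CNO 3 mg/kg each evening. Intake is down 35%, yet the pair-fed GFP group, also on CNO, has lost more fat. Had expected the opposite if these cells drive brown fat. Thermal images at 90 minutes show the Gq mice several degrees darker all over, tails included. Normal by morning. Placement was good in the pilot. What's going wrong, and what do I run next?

At 3 mg/kg, CNO is probably driving these cells hard enough to suppress heat production and cause a torpor-like state, even with good placement. The Gq mice would then burn less overnight and keep more fat on the same food. Brown fat activation should give a warm interscapular patch, and the cold tails argue against ongoing heat dumping, though you could have missed an earlier flush.

I'd pause nightly dosing, tell your vet about the cooling, and run these after a few days' washout:

- Compare saline with 0.03, 0.1, 0.3 and 1 mg/kg to look for reduced eating without cooling or lower energy expenditure. Start at the bottom, since even 1 mg/kg can be too strong and the threshold probably varies with circuit and receptor expression.
- Record core temperature, oxygen consumption and activity overnight after each dose, imaging frequently for the first 30 minutes. Read the time course, as averages can hide a short dip. Oxygen consumption falling before temperature supports suppressed metabolism, while early tail warming indicates added heat loss.
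- Repeat a cooling dose at 30 °C. If the expenditure gap against GFP mice closes, lost cold-induced thermogenesis explains most of it.

Watch breathing and, if possible, heart rate throughout, since this region controls both.

Pair-feeding may also contribute, because restricted mice often gorge, then fast and become hyperactive. Spread their ration across the night.

Restart the study at the lowest dose that reduces intake while sparing temperature and expenditure. If none does, report the effects together and target a narrower cell type or projection, as the mice may be eating less simply because they are torpid.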